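This method is for counting or sorting innate lymphoid cells (ILCs) from Rorc fate-mapping mice by flow cytometry. The usual gate, reporter-positive cells negative for CD3 and TCRβ, lets T cells through and overestimates ILCs. In unchallenged mice, they can make up nearly half of the gate in colon and 70–80% in lung and spleen, inflating counts roughly twofold to fivefold.

T cells also carry the Rorc label and greatly outnumber ILCs, so a small leak can dominate the gate. The escaping cells are CD5-positive and, in spleen, mainly αβ T cells. Activation may have lowered their surface CD3 and receptor, or weak staining and gate placement may let them through, which would make the size of the leak depend on the panel. Either way, exclude them with CD5.

1. Stain for CD5 alongside CD3 and TCRβ. Give it a separate channel so that you can see how much it removes.
2. Gate live, single, CD45-positive, B220-negative, CD3-negative, TCRβ-negative, reporter-positive cells.
3. Display CD5 within this gate and keep only the negative cells. Set the boundary with a fluorescence-minus-one control and the sample's own T cells.
4. Measure the CD5-positive fraction, f, in each sample. The corrected frequency is the apparent frequency multiplied by (1 − f), assuming that all CD5-positive events are contaminants and the rest are ILCs.

One way to check purity is to sort both CD5 fractions and measure the T cell receptor constant-region transcripts Trac and Trdc by quantitative PCR, against αβ T cells, γδ T cells, monocytes and ILCs from RAG1-deficient reporter mice. In spleen, expect abundant Trac in the CD5-positive fraction and a little of both transcripts in the retained cells. The fate label is permanent, so stain for RORγt if you need to distinguish current group 3 ILCs from former expressers.

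The contamination is established for spleen, lung and colon of unchallenged mice. In other mouse tissues, inflamed tissue or gates based on RORγt staining, add CD5 anyway as a cheap precaution. For human samples or other ILC groups, confirm that CD5-positive cells are T cells before discarding them.

The usual gate is adequate in RAG1-deficient mice, which lack these cells, and wherever your own staining shows that CD5-positive events are negligible. Otherwise, exclude CD5-positive cells by default before calling the population ILCs.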